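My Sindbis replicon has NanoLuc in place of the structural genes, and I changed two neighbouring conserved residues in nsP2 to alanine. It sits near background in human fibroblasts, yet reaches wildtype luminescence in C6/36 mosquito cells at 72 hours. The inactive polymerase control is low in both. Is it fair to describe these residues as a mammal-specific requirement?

Luminescence comes from whichever genome gets amplified, and error-prone copying can regenerate wildtype that overtakes your mutant within 48 to 72 hours, with no spread required. Mosquito cells might therefore need those residues too.

Before making the claim, DNase-treat your input transcript and C6/36 RNA from 24, 48 and 72 hours, then sequence RT-PCR products covering the site. For each mutated base, calculate the wildtype share of the summed peak heights. A growing share indicates reversion or contamination, so stop treating those readings as mutant fitness and repeat with a fresh, sequence-confirmed clone.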